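A test strip still white on day three can be black on day five. I've been reading about typing cattle bacteria by their sulfide output, and slow producers get the wrong label if the standard reading is taken as final.

Then there are fly cells that keep dividing when given an inhibitor at the moment that stops human cells. It works if added up to an hour earlier, probably because it enters slowly. Both apparent failures come from using a faster case's clock.

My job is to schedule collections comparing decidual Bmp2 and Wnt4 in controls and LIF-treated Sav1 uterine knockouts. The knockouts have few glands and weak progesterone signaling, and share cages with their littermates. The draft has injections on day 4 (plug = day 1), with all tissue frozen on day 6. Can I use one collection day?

Priming is my slow reaction, and day 4 my borrowed clock. I'd be sampling mostly unattached uteri and calling them unable to decidualize. Unlike the fly drug, my treatment has to move later.

This line turns receptive about a day behind, so I'll give 50 µg LIF at 09:00 on day 5. I'll compare day 7 mutants with day 6 controls, matching time since attachment. Markers may still be low, so I'll test extended priming with diapause in both genotypes: ovariectomy on day 4, 2 mg progesterone daily from day 5, 25 ng estradiol plus LIF on day 9, and collections on days 11 and 13.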